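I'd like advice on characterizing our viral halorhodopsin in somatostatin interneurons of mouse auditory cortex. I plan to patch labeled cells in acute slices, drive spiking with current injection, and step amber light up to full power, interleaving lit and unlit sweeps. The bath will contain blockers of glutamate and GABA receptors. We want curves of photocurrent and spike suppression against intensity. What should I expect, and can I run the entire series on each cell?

Unlit sweeps are valid controls as long as earlier light has not lastingly changed what you measure. That becomes a concern in awake mouse auditory cortex, where strong halorhodopsin silencing of interneurons can remove sound responses and leave the network bursting. The evidence is one lab's unquantified observation, and results vary across labs, so check against a pre-light baseline if you move to awake recordings.

Your slices, however, have synaptic transmission blocked. You are measuring the opsin's effect on an individual cell driven by your pipette, and no network state or sound response enters that measurement.

Use the ordinary protocol. Measure photocurrent at each intensity in voltage clamp. In current clamp, deliver identical current steps with and without light, and calculate suppression as 1 − (lit spike count ÷ unlit spike count). Allow recovery between pulses, and monitor access resistance and resting potential as usual.

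Expect photocurrent to grow toward a plateau and spiking to fall, by amounts that depend on expression. Go ahead with the entire series, including maximum power.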